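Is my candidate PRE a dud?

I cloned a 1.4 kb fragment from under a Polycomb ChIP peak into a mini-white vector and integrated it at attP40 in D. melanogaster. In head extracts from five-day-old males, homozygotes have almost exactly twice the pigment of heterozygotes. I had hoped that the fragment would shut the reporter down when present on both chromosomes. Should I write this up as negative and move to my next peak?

Most people would first check whether the homozygotes are paler, then treat a doubling as ordinary gene dosage. That can discard a working element. Paler homozygotes are qualitative evidence of pairing-sensitive silencing (PSS), but darker ones don't exclude it. At some sites, mini-white by itself gains several times more than the expected doubling, and your fragment could be holding that increase down. Support for any particular baseline is slim, so find out what your vector does at attP40.

1. Integrate the same vector without the 1.4 kb insert at attP40. Until you have this line, report your readings with PSS undetermined.
2. Assay five-day-old males of both lines as hets and homs, using several extractions of 30 to 50 heads per genotype.
3. Work out empty/PRE pigment separately for hets and homs. These repression indices exceed 1 for repression and fall below 1 for activation.
4. Work out PSS = (PRE het / PRE hom) / (empty het / empty hom), including the error in every term. Your numerator is currently about 0.5. An empty vector that doubled would give a score of 1, indicating little or no PSS, while one that rose sevenfold would give 3.5. Look for a score clearly above 1.
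5. Show the four pigment values and both indices alongside it, since hets as well as homs can drive a score. Be cautious with extracts close to background.
6. Cross both lines into a Polycomb mutant background and look for darkening of the PRE line alone. Examine transgene homs, because hets may stay unchanged.

Even a score of 1 wouldn't condemn the fragment, since real PREs can fail at particular sites. Try several, each with an empty control. If you later mutate motifs, use at least two sites with strong PSS and believe the effects that repeat. Keep your claims to the adult eye reporter, as this doesn't test the endogenous locus.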